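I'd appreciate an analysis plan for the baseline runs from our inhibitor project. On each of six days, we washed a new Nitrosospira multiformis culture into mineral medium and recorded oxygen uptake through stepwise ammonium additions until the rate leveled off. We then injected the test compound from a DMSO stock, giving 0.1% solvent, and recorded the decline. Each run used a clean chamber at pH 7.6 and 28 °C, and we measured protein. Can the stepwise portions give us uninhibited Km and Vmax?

Yes, they can. The thing to establish with screening data is whether solvent was present while the substrate curve was recorded. If cells are already in 0.1% DMSO, both apparent parameters can come out about a tenth to a third low, even though growth is unaffected. Your species appears to respond more than Nitrosomas europaea. That pattern is not consistent across labs, so check it against solvent-free curves if you ever add the vehicle first.

In your runs, DMSO entered after the curve was complete, and each day began with new cells and a clean chamber. The ordinary analysis applies.

1. Cut each trace just before the compound injection and keep the earlier portion.

2. Take the steady oxygen slope after each ammonium addition, making sure oxygen was not limiting. Subtract background uptake and divide by the protein in the chamber.

3. Calculate the ammonium concentration at each step, allowing for earlier additions, dilution and any appreciable consumption. Oxidizing one mole of ammonia to nitrite uses about 1.5 moles of oxygen.

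4. Choose the substrate basis. For free ammonia, multiply total ammonium by 1/(1 + 10^(pKa − pH)). With pKa about 9.15 at 28 °C and pH 7.6, the factor is approximately 0.027.

5. Fit v = Vmax × S/(Km + S) by nonlinear least squares for each day. Look for patterns in the residuals, and confirm that the points span both sides of Km.

6. Average the six estimates of each parameter and calculate 95% limits as mean ± 2.57 × SD/√6. Cultures are your replicates, because steps within a trace share the same cells.

Report the results as uninhibited whole-cell apparent Km and Vmax, together with the pH, temperature and substrate basis. The measurements you already have are sufficient.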